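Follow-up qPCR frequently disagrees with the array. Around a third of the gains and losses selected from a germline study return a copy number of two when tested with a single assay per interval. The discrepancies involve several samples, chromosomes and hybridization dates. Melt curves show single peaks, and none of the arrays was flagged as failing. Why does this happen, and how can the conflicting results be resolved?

Most likely some array calls are false positives, but a single qPCR assay is too weak to say which. Passing array QC doesn't validate individual calls, and a single melt peak says nothing about assay position or quantitative accuracy. I'd consider these causes in order:

1. The call is an artefact. Weakly shifted intervals, including long ones following GC content, often fail confirmation. Scores reward length, so raising the score threshold or probe minimum loses real small variants while keeping many long artefacts. Reanalyse with wave correction and a permissive threshold (6 for Agilent's ADM-2), starting at two probes and an absolute mean log2 ratio above 0.3. For non-mosaic calls on Agilent CGH, try requiring a third of the probes (two in a three-probe call) to reach +0.5 for gains or -0.8 for losses, then review the profiles by eye.

2. The amplicon misses the variant. Array boundaries are approximate, so place two or three assays among the most clearly displaced probes. Check that they are unique, since paralogues can dilute a change while giving one melt peak.

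3. The comparators differ. A CNV in the array reference produces an opposite call in normal samples, while a qPCR calibrator sharing the variant makes carriers read as two copies. Suspect this at recurrent or known polymorphic loci, and run the array reference alongside a calibrator of known copy number.

4. The qPCR lacks precision. Three copies differ from two by only 0.58 cycles, compared with one cycle for a heterozygous loss. Use quadruplicates, equal inputs of around 10 ng, matched efficiencies of 90 to 110% and two reference loci. Look at unrounded estimates, because 2.4 is inconclusive.

The quickest way to separate these is to plot each amplicon on the probe data and compare confirmed with discordant calls. Weak calls failing implicate the array, convincing deletions failing suggest placement or the comparator, and failures mainly among strong gains suggest qPCR precision. Use the same DNA stock for both methods, and check identity if every call in a sample fails.

Then retest about ten discordant intervals with new assays and known carriers as controls. Settle remaining conflicts by ddPCR or MLPA, or by sequencing the junction. The cutoffs above are starting points, so count the confirmed and refuted calls they retain before setting them for the whole study, leaving ambiguous intervals marked as unresolved.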